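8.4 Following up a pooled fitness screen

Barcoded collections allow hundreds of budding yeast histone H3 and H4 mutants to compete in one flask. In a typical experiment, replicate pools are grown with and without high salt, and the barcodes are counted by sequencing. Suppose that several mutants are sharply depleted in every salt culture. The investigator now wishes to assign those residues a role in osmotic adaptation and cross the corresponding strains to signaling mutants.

A barcode reports on its entire strain, including any secondary mutation or genome doubling, and replicate pools share those faults. Remake each candidate by integration in a fresh haploid, alongside an identically constructed wild type. Test several independent, verified haploid isolates with and without salt, since even large defects may vanish or deepen. Assign the residue a role only if sensitivity recurs and segregates with the allele.

Before crossing any stock, compare its DNA content with haploid and diploid standards by flow cytometry. Diploidized stocks still mate, producing triploids whose dead spores mimic synthetic lethality.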